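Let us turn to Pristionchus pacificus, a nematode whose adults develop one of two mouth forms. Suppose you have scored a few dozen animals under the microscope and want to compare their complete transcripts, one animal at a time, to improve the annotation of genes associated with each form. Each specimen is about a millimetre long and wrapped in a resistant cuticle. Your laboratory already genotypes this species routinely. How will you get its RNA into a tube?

You will probably think of the genotyping buffer, since warm detergent and proteinase K already open these animals. But consider what happens while you wait. In C. elegans, that incubation can substantially degrade RNA. The likely explanation, though it is unproven, is that nucleases get time to work. Fragments still register in a concentration assay, so the yield looks fine. Grinding afterward cannot join them together again.

So break the animal quickly, with no digestion first, in a liquid that stops nucleases. Drop it into 350 µL of guanidine-based RLT with 1% beta-mercaptoethanol and a 5 mm steel bead. Mill straight away, trying two 2-minute runs at 20–30 Hz, then spin out the debris and purify on silica. In pooled C. elegans, milling alone gives comparable amounts of essentially intact RNA.

We cannot assume that the same conditions suit Pristionchus. Try three pools of roughly thirty, measure yield, and look for sharp ribosomal peaks with an RNA Quality Number of at least eight. When you move to individuals, watch for short cDNA and reads crowded toward 3′ ends.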